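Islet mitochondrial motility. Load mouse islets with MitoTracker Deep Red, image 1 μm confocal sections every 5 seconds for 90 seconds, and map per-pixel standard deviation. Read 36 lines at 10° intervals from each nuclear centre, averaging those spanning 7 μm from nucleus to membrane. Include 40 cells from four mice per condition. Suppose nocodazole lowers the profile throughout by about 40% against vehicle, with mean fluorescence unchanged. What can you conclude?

If I read this as reduced motility and turned out to be wrong, which step would have fooled me despite a good vehicle control and matched brightness?

I'd first trace back to the radial sampling, since mitochondria can sit between lines. At roughly 10 μm from the nuclear centre, lines 10° apart are separated by about 1.7 μm, so some certainly will. But the lines are placed without regard to the mitochondria, and the profile is averaged over 40 cells. To manufacture a 40% drop, moving mitochondria would have to avoid those angles systematically, at every radius, and only in nocodazole. I see no way for that to happen. The gaps cost local detail and add scatter.

Going back another step, standard deviation records any intensity fluctuation, including photon noise, bleaching and drift. Could one of those have fallen instead? With unchanged mean fluorescence and the same settings, photon noise should be similar, and a shared noise floor would make the true reduction look smaller. Bleaching or drift would have to supply much of the vehicle signal and then subside with drug, which seems unlikely over 90 seconds and would be visible in the movies.

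Finally, mean brightness can't reveal a change in mitochondrial arrangement. Clumping could leave fewer edges to generate fluctuations. However, retreat towards the nucleus should reshape the profile, and a fall this large at every distance would require a conspicuous loss of contrast. Less movement is the simpler explanation, given that mitochondria travel on microtubules.

I conclude that nocodazole reduces mitochondrial motility from the perinuclear region to the periphery in the sampled islet cells, consistent with a substantial microtubule-dependent component. I'd report a 40% fall in the fluctuation index, which doesn't translate directly into speed or the fraction of mitochondria moving. The remaining 60% includes noise, so I wouldn't assign it all to microtubule-independent movement.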